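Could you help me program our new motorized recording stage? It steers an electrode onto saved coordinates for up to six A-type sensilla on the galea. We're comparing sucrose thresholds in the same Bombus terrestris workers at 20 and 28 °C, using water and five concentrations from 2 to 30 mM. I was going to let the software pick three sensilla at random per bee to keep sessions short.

Replace the random pick with sensilla 1–3, nearest the tip, for every bee at both temperatures. Water alone drives 4–6 harder, producing spikes inseparable from the main sugar neuron's. Dissolved sugars, probably including sucrose, damp that activity, so deducting blanks or adjusting additively for position would understate sugar responses and could raise your thresholds.

This pattern has little replication, so first run water across all six at each temperature, then lock the targets. For each temperature, take the lowest concentration significantly exceeding water, allowing for repeated measurements and multiple tests.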